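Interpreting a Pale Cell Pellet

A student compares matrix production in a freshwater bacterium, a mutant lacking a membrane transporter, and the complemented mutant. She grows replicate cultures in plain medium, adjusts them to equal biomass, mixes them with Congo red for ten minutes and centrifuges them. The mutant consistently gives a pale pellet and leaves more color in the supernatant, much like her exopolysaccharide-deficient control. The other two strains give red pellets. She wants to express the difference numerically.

The amount of dye removed from solution provides the measure. Read each supernatant at 490 nm against a buffer blank, along with a cell-free dye sample handled identically, and calculate:

Percent dye bound = 100 × (1 − sample absorbance ÷ cell-free absorbance)

A membrane mutant calls for extra care when it must grow in the presence of Congo red. Routine agar concentrations can inhibit strains with a weakened envelope, leaving less material to stain, and complementation reverses that effect as well. Here, however, all growth took place before the dye was added, and equal biomass entered a brief binding step. Growth inhibition by the dye cannot have produced the difference, so there is no need to measure plating efficiency on dyed agar.

The student should report the mean and spread for each strain and interpret them in the ordinary way. The mutant binds less Congo red, consistent with reduced cell-associated exopolysaccharide, and the rescue links that change to the transporter gene.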